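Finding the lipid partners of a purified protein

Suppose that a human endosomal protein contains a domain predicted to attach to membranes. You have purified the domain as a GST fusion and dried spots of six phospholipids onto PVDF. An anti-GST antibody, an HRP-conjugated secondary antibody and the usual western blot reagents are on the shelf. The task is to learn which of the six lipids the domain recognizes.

Block and bind in a single step. Mix the fusion protein at 1–5 µg/mL into fresh 3% BSA in PBS with 0.1% Tween 20, immerse the dry membrane, and rock for 1.5 hours at room temperature. Then wash and detect with antibodies. Blocking beforehand, as for a western blot, can weaken or erase genuine signals, possibly because bulky blocker molecules cover the small lipid head groups. Added together, the domain can compete for lipid while BSA still coats the PVDF. Evidence is limited, so check by running both orders with equal protein incubations.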